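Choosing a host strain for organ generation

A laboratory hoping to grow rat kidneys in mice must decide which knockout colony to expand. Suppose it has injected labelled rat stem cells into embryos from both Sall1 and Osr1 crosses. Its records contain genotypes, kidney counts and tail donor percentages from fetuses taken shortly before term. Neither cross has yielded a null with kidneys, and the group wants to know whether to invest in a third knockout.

These records cannot settle the choice, because successful embryos would probably have died before anyone looked. In Osr1-null mice, kidneys appear only when rat cells make up about 30–40% of the tail or more. That degree of chimerism seems incompatible with life beyond E14.5. Near term, a suitable host and an unsuitable one can therefore look identical.

Repeat the injections and harvest both crosses at E13.5. For each embryo, record viability, host genotype, kidney number and tail donor percentage by flow cytometry. Plot kidney number against that percentage, then compare the fraction of live null chimeras with kidneys at similar levels of chimerism. A strain whose nulls never reach the required range has not had a fair test. If maturation affects the decision, culture the kidneys on filters for five to seven days and stain for nephron markers.

Meanwhile, Osr1 is the better default. It vacates both nephron progenitors and ureteric bud, whereas Sall1 vacates only the former. Whether Sall1 hosts can be rescued by rat cells is unresolved, and the threshold is thinly supported, so estimate it separately for each strain.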